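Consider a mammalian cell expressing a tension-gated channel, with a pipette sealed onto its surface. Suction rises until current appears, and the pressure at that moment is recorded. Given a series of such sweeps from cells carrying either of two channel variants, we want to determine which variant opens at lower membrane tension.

Bilayer tension is approximately τ = γ + rP/2, where γ is membrane–glass adhesion, r is approximated by tip radius and P is suction. A channel opening at tension τ₀ therefore needs P = 2(τ₀ − γ)/r. With matched pipettes, pressure ranks variants, provided the bilayer carries the load.

Suppose the cytoskeleton initially resists stretch. First-ramp thresholds then reflect that support as well as the channel, and can look alike across variants. Such ramps often yield partial responses, seen as small bursts. As repetition weakens the support, larger, quieter, sharply closing full responses should emerge and track τ₀.

If a fraction f of sweeps is partial in both variants, and partial thresholds coincide, pooling leaves only (1 − f) of the full difference. Scoring only partial sweeps leaves none.

Hence we cycle until several full responses appear, classify waveforms blind to variant and pressure, and compare per-cell means of full thresholds. Partial thresholds and unconverted patches are reported separately.

The mechanism is inferred, and a pressure ceiling could also compress early differences. Its testable prediction is that excised patches match the full threshold.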